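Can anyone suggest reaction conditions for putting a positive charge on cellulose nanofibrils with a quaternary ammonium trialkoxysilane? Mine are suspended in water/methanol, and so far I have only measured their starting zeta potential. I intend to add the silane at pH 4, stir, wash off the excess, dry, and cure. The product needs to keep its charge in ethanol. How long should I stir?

Give it 24 hours at room temperature, but above all, change to pH 8. Since you wash before curing, pH 4 can leave virtually nothing on the fibrils. Mild alkalinity probably makes the silane condense early enough to survive the rinses.

Prehydrolyze for two hours at pH 8, mix with your suspension, and readjust the pH before the long stir. Keep your workup, and expect some clumps. This is established for only one silane and fibril pairing, so rinse a sample in ethanol and see whether its zeta potential is positive.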